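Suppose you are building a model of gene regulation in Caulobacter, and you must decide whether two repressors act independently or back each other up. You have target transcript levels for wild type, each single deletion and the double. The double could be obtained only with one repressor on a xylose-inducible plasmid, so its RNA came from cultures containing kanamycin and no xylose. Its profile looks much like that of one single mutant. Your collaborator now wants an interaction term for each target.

On a log scale, that term is the double, minus each single, plus wild type. Any error in the double therefore passes straight into your model. Here, a trickle of repressor from the uninduced promoter could erase the very redundancy you are seeking, and kanamycin adds effects of its own.

Does that plasmid have to stay? Nobody has checked. Trouble recovering a mutant can reflect nothing more than lopsided recombination.

So freeze the strain, then passage several cultures without drug or xylose, plating each time, and keep the first kanamycin-sensitive colonies. Verify both deletions and plasmid loss by PCR. Sequence the parent and the strain before and after curing, because sibling clones share whatever arose during construction. For any additional mutation, express the intact gene to see whether growth suffers, and disrupt it in the parent to see whether your targets move.

Now remeasure growth and RNA in all four plasmid-free strains in plain medium, and calculate your terms. This route is only lightly tested. If it yields no healthy, unsuppressed clone, quantify the leftover repressor and model a depletion.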